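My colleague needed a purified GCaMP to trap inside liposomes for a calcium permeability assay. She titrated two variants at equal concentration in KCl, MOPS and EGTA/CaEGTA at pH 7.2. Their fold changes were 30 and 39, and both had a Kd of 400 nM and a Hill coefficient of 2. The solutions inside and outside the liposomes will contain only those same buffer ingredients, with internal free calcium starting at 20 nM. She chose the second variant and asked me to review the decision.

Her choice follows from the data. A ranking made in this buffer can mislead when the sensor is headed for cytosol, where roughly 0.5–1 mM free magnesium is present. Magnesium can lift the calcium-free signal severalfold without moving the saturated one, and it does so unequally even among point mutants. Her sensor, however, will work in the same magnesium-free solution in which she measured it. The calibration matches the application, and adding magnesium would describe conditions her assay never meets.

I therefore checked the choice in the ordinary way.

1. Find the starting activation from θ = cⁿ/(Kdⁿ + cⁿ). With c = 20 nM, Kd = 400 nM and n = 2, it is about 0.0025 for both proteins, so they begin almost fully off.

2. Convert each fold change R into the available response, using maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1. This gives about 27 for the first variant and 35 for the second. The second keeps its lead of about 1.3-fold.

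3. Compare the saturated intensities in her existing readings. Liposomes enclose little volume, and a variant that gains range through a darker baseline could still be inconveniently dim.

4. Load a small batch with each protein, remove the unencapsulated sensor, and record the baseline. Add calcium and ionomycin to confirm that the full response is easy to detect.

5. Run the actual permeability measurement and inspect its shape. A trace that levels off at the ionomycin maximum suggests a saturated sensor, so rates should come from the earlier part, after converting fluorescence to calcium with her calibration.

Provided it is bright enough, she should go ahead with the second variant. Her titrations need no repeating.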